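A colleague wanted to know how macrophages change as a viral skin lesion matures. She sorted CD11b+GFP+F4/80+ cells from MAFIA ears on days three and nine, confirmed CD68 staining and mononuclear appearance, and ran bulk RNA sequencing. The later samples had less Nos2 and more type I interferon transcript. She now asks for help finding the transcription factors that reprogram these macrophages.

Ordinarily one would run regulator enrichment on the changed genes, but that assumes both sorts captured the same cell type. Her gate also admits Ly6C+Ly6G+ cells, which can be GFP+, F4/80+, CD68+ and mononuclear despite probably having no monocyte origin. They can be scarce early and predominant after the first week. Because they can make type I interferon while Ly6G− monocytes express iNOS, a changing mixture could explain her result without any reprogramming.

She should first stain fresh ears from both days for Ly6C and Ly6G, using clone 1A8, and measure the Ly6G+ fraction of singlets inside her original gate. The full phenotype rests on a single viral model, so this check decides whether it matters here. If the fraction is negligible, her analysis can continue.

Otherwise, she should sort Ly6C+Ly6G− and Ly6C+Ly6G+ cells separately and compare days within each subset. CX3CR1-GFP mice without the MAFIA reporter would help support the assignments. Only changes that persist within Ly6G− monocytes/macrophages belong in her transcription factor search.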